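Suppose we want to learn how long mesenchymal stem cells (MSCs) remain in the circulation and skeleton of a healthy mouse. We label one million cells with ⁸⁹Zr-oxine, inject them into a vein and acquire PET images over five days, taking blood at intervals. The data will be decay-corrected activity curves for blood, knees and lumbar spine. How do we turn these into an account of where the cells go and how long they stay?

A quick reading would report that many MSCs migrate to bone and stay there, and would overstate the number circulating severalfold. PET detects zirconium wherever it is, and some leaves the cells, travels in blood and deposits in the skeleton.

The remedy is the chelator deferoxamine. Although it has little effect for the first four hours, it eliminates almost all the spurious skeletal signal by around the third day. Total blood signal drops to about a sixth, close to what donor DNA indicates. Oral deferiprone and deferasirox are weaker choices for zirconium, only halving knee uptake of the free metal. With ⁶⁸Ga, however, the choice is deferiprone, at 26 mg/kg by gavage.

Begin in culture, because it is not established whether days of chelator harm MSCs or draw out their label. Keep labeled cells with and without deferoxamine for five days, measuring viability and activity in both cells and medium. If the drug lowers survival or retention, try a reduced exposure or confirm tissue counts by donor-specific qPCR.

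Next, inject the main group intramuscularly with 50 mg/kg deferoxamine half an hour before the cells, then three times daily for all five days. Leave a comparison group unchelated. Test clearance in other mice given free ⁸⁹Zr with or without the drug, without treating their residue as the cells' background.

At necropsy, measure marrow and bone separately. Obtain an independent cell count too, as intact dead cells can remain radioactive.

Finally, put blood qPCR on the radioactivity scale: percent injected dose per gram = 100 × cells per gram ÷ cells injected. With a million cells injected, 2,000 cells per gram would equal 0.2 percent per gram. Compare areas under the curves, since curves of very different height can correlate almost perfectly. Where the chelated data agree with the cell counts, report them as cell kinetics, and where they differ, report the counts.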